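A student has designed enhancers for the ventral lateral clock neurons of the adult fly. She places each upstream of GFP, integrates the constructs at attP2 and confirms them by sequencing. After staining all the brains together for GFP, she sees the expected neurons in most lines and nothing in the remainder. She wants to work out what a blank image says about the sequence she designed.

Signal requires both that the neurons exist with their usual identity and that the enhancer works in them:

P(signal) = P(cells intact) × P(detectable activity given intact cells).

Either factor can make the product zero. Sequencing, attP2 and glowing sister lines never measure the first factor in a blank line, so the second remains unknown.

She must therefore co-stain each blank line for the neuropeptide PDF, which marks these neurons independently of the transgene. Normal PDF staining sets the first factor near one, so absent GFP means no detectable activity. Absent PDF leaves the equation unsolved, and she reports that line as inconclusive.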